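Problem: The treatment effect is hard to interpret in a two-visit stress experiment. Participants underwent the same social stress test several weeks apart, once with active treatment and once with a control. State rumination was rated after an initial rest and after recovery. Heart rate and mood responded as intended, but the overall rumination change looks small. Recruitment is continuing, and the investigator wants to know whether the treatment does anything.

Likely causes: The second exposure may induce little rumination, or the early baseline may hide the response. After about six weeks, reliable increases in high trait ruminators can dwindle from around two fifths to almost none, and a third may end reliably below baseline. However, scores can decline before stress starts. Heart rate, subjective stress and negative affect can rise regardless, so they settle nothing.

What to do:

1. Add a rumination rating immediately before the stressor. Continue the ratings after matched rests, because only those share the same conditions. Where the extra rating is missing, report that failure and a hidden rise cannot be separated.

2. For every person, visit and baseline, compute the reliable change index: (post − pre) / (SD × √(2 × (1 − r))). Use the baseline standard deviation for SD and the scale's reliability for r, holding the denominator constant across visits.

3. Within each visit and trait group, count increases (above 1.96), decreases (below −1.96) and unchanged cases. Expect about 2.5% in each tail from error.

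4. Check whether people start higher at visit two, which would suggest anticipation.

5. Graph raw scores by visit and put treatment order in the model. Suspect a visit effect if active-minus-control differences have opposite signs in the two orders.

6. Read both baselines together. A rise from the later one alone suggests masking. Near-chance increases and no mean rise from either mean that the visit says little about prevention. Counterbalancing does not repair this.

7. Prespecify a first-visit comparison between groups, ideally before unblinding, and recalculate its power.

Prevention: Favor parallel groups with a single exposure. If you must repeat, plan for only a few percent reliable increases over the early baseline, and simulate zero and negative mean changes.

Limits: The evidence is from healthy, mostly young female volunteers in one laboratory, and the pre-stress decline is unconfirmed for second visits alone. Pilot both exposures for patients, longer gaps, modified stressors or rumination measured days later.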